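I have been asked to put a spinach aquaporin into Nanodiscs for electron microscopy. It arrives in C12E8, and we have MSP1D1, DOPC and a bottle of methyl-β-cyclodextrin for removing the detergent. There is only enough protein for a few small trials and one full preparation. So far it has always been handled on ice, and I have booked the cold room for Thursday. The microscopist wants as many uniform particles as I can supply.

My first thought was that DOPC stays fluid on ice, so cold assembly should work. With cyclodextrin, though, fluidity is not enough. Cold mixtures give fewer, less uniform discs, probably because detergent disappears faster than lipid can rearrange. I cannot count on extra time to compensate, so the assembly belongs in a 30 °C block.

I will total the C12E8, including the lipid stock's share and whatever the concentrator retained, using mM = 18.6 × percent (w/v). In glycerol-free buffer, I will start near eight scaffolds per protein and titrate lipid from zero in 100 µl trials. Each tube gets 5 minutes of prewarming, one equimolar dose of cyclodextrin with immediate mixing, and 10 minutes at 30 °C. A millilitre preparation gets 15 minutes. Only then will I chill it, spin at 100,000 × g for 20 minutes, and run a cold, detergent-free column.

The cold penalty is known for empty discs, and its size with my protein is uncertain. I will compare peak height and width at 280 nm and check that a warmed aliquot still functions.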